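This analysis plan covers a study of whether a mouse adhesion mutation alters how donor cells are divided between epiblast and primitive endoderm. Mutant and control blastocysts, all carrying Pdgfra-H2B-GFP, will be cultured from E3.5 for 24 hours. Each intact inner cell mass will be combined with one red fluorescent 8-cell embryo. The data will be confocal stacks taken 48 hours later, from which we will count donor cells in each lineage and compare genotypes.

A late inner cell mass (ICM) has two different faces, and the one touching the host determines whether a normal blastocyst forms. The ICM cannot make trophectoderm, so the host must enclose it. Primitive endoderm (PE) placed against the blastomeres becomes enclosed, whereas PE facing outward stays on the surface in place of trophectoderm. The likely, though unproven, explanation is that trophectoderm cannot spread over another polarised epithelium. Random pairing would therefore produce misplaced endoderm that we might wrongly attribute to the mutation.

Both genotypes will be handled as follows.

1. After immunosurgery, we will locate the GFP-positive PE under a fluorescence stereomicroscope. Every ICM with a sorted layer will be oriented, whatever its nominal age. We will not rely on morphology, which is untested for this purpose.
2. We will put the ICM and zona-free host in M2 with 300 µg/ml phytohaemagglutinin, keeping them apart.
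3. Under fluorescence, we will **turn the PE towards the blastomeres, with the epiblast facing away**, and nudge the pair together until it adheres.
4. We will rinse in M2, place each pair in KSOM under oil, and recheck orientation in case the ICM has rolled.
5. At 48 hours, we will record any GFP-positive PE on the outer surface as failed enclosure. Cavitation will not count as success, because wrongly oriented pairs also cavitate and can even implant, although they fail before term.
6. We will stain a pilot batch for CDX2 to confirm that continuous trophectoderm surrounds all donor cells.
7. In enclosed embryos, we will calculate the donor PE fraction as GFP-positive donor cells divided by all donor cells, identified by their lack of red signal. We will compare genotypes with the embryo as the unit and report enclosure failures separately.

The supporting evidence is limited, so the pilot will include both genotypes.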